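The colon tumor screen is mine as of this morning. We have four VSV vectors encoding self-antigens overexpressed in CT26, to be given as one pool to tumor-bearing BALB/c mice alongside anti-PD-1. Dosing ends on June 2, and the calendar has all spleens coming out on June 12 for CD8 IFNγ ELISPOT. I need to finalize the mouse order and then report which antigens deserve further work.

June 12 is only day 10. That catches the antiviral response, but CD8 responses against self-antigens may grow for weeks afterward. With each vector at quarter dose, I could discard a candidate that would be positive by day 30. I'll order a second cohort for July 2, with its own dose- and blockade-matched irrelevant-vector controls, and decide then. Pool negatives will get an individual full-dose retest. This timing has little evidence behind it and may differ in CT26, so I'll keep June 12 to see which way counts move.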